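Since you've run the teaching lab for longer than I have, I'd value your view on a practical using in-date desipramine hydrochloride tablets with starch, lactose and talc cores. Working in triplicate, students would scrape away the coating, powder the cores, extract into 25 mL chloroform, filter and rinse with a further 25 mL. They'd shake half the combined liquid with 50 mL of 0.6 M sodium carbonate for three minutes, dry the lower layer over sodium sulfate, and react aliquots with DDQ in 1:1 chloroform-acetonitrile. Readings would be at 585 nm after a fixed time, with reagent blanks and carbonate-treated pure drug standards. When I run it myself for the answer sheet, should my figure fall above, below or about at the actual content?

DDQ gives its colour with the free amine, so the drug has to leave the powder as the salt and then be deprotonated. Many hydrochlorides would stay on the filter, but desipramine hydrochloride dissolves well in chloroform, and 25 mL plus a rinse is ample for tablet quantities. Starch, lactose and talc stay behind. The carbonate supplies 30 mmol against well under a millimole of drug, and the very lipophilic base remains in the lower layer. Your standards get the same treatment and timing, which covers small partition losses. So, once you've allowed for taking half the extract, your figure should be about at the actual content, within a few percent.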